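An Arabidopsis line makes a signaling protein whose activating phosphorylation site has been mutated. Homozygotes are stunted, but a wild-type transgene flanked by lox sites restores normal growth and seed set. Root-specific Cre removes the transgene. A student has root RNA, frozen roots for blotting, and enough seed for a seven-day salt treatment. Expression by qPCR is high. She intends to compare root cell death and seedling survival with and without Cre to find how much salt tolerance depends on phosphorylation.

That comparison could report a small role for phosphorylation even if its role is large, because both groups may be short of functional protein. The reason follows from what each plant makes.

Set total protein in roots without the transgene to 1. In a homozygote, this entire unit is mutant. Let the transgene add an amount T of wild-type protein. An antibody recognizing both forms equally then measures R = 1 + T. Thus T = R − 1, and the wild-type share is (R − 1)/R.

R must come from protein, because translation and turnover can keep protein from rising with mRNA. Suppose total mRNA rose tenfold while protein rose 1.25-fold. The transcript would suggest a 90% share, whereas the protein would imply 20%. A heterozygote nominally has 50% before any transgene is added.

Now consider demand. A small share may support ordinary growth yet fail in salt, especially if the mutant protein competes for partners. The full loss of tolerance is the gap from heterozygote to rescued homozygote, plus the gap from rescued to deleted homozygote. The student's comparison captures only the second gap. Recovering the first requires siblings with an endogenous wild-type allele, which leads to this procedure.

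1. Produce heterozygous and homozygous transgene carriers, each with and without Cre. Make Cre-negative heterozygotes the control, and keep rescued homozygotes as a separate group.

2. Blot roots and calculate the share.

3. Salt-treat all four genotypes for the full seven days, following phosphorylation, downstream gene induction, cell death, and survival. A shorter pilot could mistake delayed injury for protection.

4. Harvest before the most sensitive seedlings collapse. For a later harvest, pilot less salt.

5. Admit rescued homozygotes as controls only if signaling, injury, and survival match those of heterozygotes.

The calculation assumes constant mutant protein and supplies no protective threshold. Some transgenes rescue completely, so the pilot has the final say.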